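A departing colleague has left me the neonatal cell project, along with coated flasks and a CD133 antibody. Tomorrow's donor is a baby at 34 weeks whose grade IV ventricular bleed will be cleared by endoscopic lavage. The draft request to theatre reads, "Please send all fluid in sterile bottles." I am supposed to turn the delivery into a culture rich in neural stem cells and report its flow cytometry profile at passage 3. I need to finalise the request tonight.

Bloody cerebrospinal fluid taken before irrigation grows into cultures roughly twice as rich in CD133-positive cells as the rinse that follows, or somewhat more. That gap is present after expansion, so bottling everything together would probably cost me purity.

I am changing the request to read, "Please gently draw the first syringe before any irrigation, cap it and label it separately." Only its pellet will enter my main flask, however small it looks beside the bottles. Since the supporting evidence is slim, I will also grow some rinse on its own and compare their profiles.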